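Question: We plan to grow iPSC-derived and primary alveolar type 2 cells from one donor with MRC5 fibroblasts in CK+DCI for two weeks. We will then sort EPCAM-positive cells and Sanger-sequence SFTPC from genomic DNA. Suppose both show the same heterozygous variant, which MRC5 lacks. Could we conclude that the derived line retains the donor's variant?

Best answer: You are putting two differently prepared populations through one routine, which can misrepresent the one it suits poorly. A lipid-polymer membrane, for example, can look inherently leaky after an oil pretreatment that works for pure lipid, possibly because oil lingers.

For that to mislead, the routine must change the property being compared. It does in expression benchmarks: MRC5 lowers SFTPC in derived cells and makes some KRT17-positive within a week, so those comparisons need feeder-free derived cells, plated later than the primary ones.

Your cells may well drift too, but you are reading genomic DNA. A cell that turns SFTPC down still carries both alleles, and stray fibroblasts cannot supply a variant they lack. So yes, that result would support your conclusion. Grow both as planned, sort, extract the DNA and compare the traces.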